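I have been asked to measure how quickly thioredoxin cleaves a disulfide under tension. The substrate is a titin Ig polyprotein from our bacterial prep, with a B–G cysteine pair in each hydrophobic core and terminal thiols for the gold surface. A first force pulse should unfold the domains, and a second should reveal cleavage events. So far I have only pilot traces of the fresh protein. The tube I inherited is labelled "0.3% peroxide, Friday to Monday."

My rate measurement needs disulfides to cleave, and that label does not establish any. Pairs in the core can sit through a weekend of peroxide and remain mostly reduced. I might then blame scarce cleavage events on the enzyme.

I will remake the substrate with copper. After clearing out reductant and EDTA, I will incubate overnight in 1 mM CuCl₂ plus 0.3% peroxide, keeping one aliquot at 4 °C and one on the bench in case the cold is insufficient. Both then get 20 mM TCEP for 45 minutes on ice, which should reopen the anchors without reaching the core. Gel filtration into 10 mM HEPES pH 7.2, 150 mM NaCl and 1 mM EDTA will remove the reagents.

Before adding thioredoxin, I want mostly 6 nm unfolding steps where untreated protein gives 26 nm, using pulses sufficient to open both forms. Few constructs have been prepared this way, so I will also check mass and aggregation for oxidative damage. Only then will I collect cleavage times.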